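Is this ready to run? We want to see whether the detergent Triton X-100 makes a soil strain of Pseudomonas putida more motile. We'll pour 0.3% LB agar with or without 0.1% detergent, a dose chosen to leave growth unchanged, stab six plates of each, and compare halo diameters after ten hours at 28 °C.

Best answer: Most people would ask about toxicity, but your choice of dose covers that. My concern is that the treatment also contacts the machinery of the measurement, and altering that can move a reading by itself. In liver-stage malaria screens, toxic drug doses can make parasite counts rebound, possibly because sick host cells stop clearing damaged parasites.

Your readout depends on the gel as theirs does on clearance. Bile salts, also detergents, can soften 0.3% agar even at 0.1%, probably widening halos without any gain in motility. For Triton, that's only a suspicion.

First compare how far identical small beads sink in a fixed time in both uninoculated gels at 28 °C. If firmness matches, go ahead. Otherwise, film cells in broth with and without Triton. Pre-exposing cells and using detergent-free plates also avoids the problem, but could miss a short-lived response.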